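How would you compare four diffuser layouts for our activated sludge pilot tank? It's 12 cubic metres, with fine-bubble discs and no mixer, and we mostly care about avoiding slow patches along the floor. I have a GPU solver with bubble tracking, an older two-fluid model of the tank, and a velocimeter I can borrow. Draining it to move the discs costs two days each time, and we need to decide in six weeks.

I'd screen all four layouts in the GPU solver, check it against the current tank, and drain only once to install the winner.

Spend the first two weeks modelling and measuring the existing layout. Take 15 to 20 points about 10 cm above the floor, including corners, for three minutes each. Bubbles corrupt acoustic velocimeter readings, so stay between plumes and despike the data.

In weeks three and four, run each layout at the same normal and minimum airflows. Start with 3 mm bubbles and 2 to 3 cm cells, and average for several minutes after the flow settles. Track individual bubbles if possible. If you group them into parcels, check that each pushes on the liquid with the force of all its bubbles, or you may predict false slow patches. In M-Star, that means raising the third-law coupling exponent from its usual default of 0.5 to 1, if stable. Then reduce bubbles per parcel until floor speeds stop changing. Check one finer grid too.

Rank layouts by floor area slower than about 0.1 m/s and by the largest connected slow patch, then see whether the order holds at 0.05 and 0.15 m/s. If two tie, choose the easier to maintain. The two-fluid model is a useful second opinion on the finalists, and the better main tool if it matches your measurements more closely.

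Install and remeasure in week five, leaving week six spare. Photograph the sludge deposits before hosing down, as they give you a free map of the old slow patches.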